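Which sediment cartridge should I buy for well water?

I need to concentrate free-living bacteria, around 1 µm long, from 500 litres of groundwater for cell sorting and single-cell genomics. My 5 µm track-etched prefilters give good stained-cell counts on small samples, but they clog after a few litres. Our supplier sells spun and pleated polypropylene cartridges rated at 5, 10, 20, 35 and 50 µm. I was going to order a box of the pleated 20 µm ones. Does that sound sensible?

Best answer: Try the pleated 35 µm first. Fibrous cartridges snag cells far smaller than their rating, so even a pleated 20 could lose you a third or more.

Run replicate batches through your whole setup at working flow, comparing the cartridge with your membrane. Calculate recovery as (output count per mL × output volume) / (input count per mL × input volume). Keep the cartridge if it roughly matches the membrane, and otherwise try the 50. This starting grade is only thinly supported, so confirm with 500 litres of your groundwater before buying a box.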